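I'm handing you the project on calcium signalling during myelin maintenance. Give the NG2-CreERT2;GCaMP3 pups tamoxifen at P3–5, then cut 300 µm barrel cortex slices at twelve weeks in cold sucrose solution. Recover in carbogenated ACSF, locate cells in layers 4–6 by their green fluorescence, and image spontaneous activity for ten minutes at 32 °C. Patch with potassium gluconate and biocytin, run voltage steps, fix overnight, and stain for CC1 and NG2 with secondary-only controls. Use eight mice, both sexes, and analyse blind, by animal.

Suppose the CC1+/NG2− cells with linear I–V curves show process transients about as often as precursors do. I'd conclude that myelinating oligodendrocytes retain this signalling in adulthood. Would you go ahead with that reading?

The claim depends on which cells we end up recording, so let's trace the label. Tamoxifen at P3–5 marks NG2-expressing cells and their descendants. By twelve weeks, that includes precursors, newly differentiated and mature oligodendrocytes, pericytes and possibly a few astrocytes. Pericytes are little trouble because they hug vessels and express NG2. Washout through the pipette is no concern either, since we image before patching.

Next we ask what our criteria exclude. CC1 positivity, loss of NG2 and a linear I–V curve rule out precursors, but a differentiating oligodendrocyte acquires all three before it makes a sheath. Labelled precursors keep differentiating in adults, so waiting twelve weeks doesn't remove that stage.

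Which stage would we tend to pick, then? Myelinating cells may be plentiful in the tissue, but we record only what looks green in a live slice. GCaMP3 is dim at rest, and mature cells have thin processes and compact sheaths with little cytoplasm to hold it. If they are hard to see, our sample could consist largely of premyelinating cells. Those might well signal like the precursors they recently were, giving exactly this result even if myelinating cells were silent.

I wouldn't accept the reading. We should describe these cells as differentiating, putatively premyelinating oligodendrocytes selected by live fluorescence. I would also add an MBP stain to the biocytin fills, whose shapes will expose any stray astrocyte, and call a cell myelinating only if its imaged processes join MBP-positive sheaths in thin confocal sections. Few may qualify, and only those can tell us about myelin maintenance.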